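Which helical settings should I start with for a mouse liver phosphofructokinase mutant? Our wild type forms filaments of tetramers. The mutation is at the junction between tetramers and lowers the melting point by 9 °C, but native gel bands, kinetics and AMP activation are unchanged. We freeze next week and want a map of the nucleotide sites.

Start without helical symmetry. A junction mutation with reduced stability could leave mostly free tetramers, which tracing would miss. Tetramers can catalyze and be activated on their own, and gel bands cannot establish filaments in ice.

Blob-pick at tetramer size, extract in a box 1.5–2 times its longest dimension, and run a larger pick for pairs. Compare raw images and reference-free classes with identically frozen wild type, then add tracing only if you see filaments. This advice rests on limited evidence from a different enzyme, so that check matters.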